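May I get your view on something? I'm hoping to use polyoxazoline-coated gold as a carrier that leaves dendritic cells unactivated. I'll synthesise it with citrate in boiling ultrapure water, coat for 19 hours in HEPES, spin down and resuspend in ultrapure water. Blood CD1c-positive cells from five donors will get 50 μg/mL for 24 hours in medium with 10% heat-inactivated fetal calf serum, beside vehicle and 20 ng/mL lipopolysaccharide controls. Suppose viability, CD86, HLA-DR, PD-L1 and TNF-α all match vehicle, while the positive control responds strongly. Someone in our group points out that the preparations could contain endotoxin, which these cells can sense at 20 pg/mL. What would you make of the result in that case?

I'd take it as good evidence that your particles leave these cells viable and unactivated at 50 μg/mL over 24 hours, by the markers you measured.

The endotoxin point is reasonable to raise, since ultrapure water and boiling don't guarantee its absence. But which way would it push? It would raise CD86, HLA-DR, PD-L1 and TNF-α, making an inert particle look stimulatory. You would have seen none of that, and the strong lipopolysaccharide response shows that the cells could respond in this medium. Their sensitivity actually helps you, because it suggests that very little active endotoxin reached them.

Could contamination have made them tolerant and hidden a response to the gold? Tolerance follows an initial stimulation, and enough to silence the cells should leave some trace in accumulated TNF-α or the surface markers. With everything matching vehicle across five donors, I can't see that explaining it.

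So I'd report that the polyoxazoline-coated gold caused no detectable activation or loss of viability under these conditions, and carry on developing it as a carrier.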